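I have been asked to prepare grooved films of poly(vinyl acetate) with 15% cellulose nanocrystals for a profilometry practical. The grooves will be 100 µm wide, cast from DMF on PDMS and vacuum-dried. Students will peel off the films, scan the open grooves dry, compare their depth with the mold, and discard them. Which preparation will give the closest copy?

Grooves like these lose half their depth or more when they are soaked and thermally bonded to a cover. If I were building sealed devices, I would guard against that by pressing the dried film on its mold at 90 °C for an hour. These films, however, go straight from the mold to a dry scan, so they never meet the damaging steps. Depth at demolding is all that matters here, and casting alone gives the deeper copy. I'll cast, dry and peel them as planned, without pressing.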